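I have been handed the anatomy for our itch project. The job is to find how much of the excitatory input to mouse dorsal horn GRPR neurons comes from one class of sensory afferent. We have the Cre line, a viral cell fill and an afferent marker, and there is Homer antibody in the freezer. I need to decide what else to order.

My denominator has to represent all their excitatory synapses, and Homer barely shows many of them on these cells. Good staining nearby won't reassure me, nor will normal Homer1 mRNA, since both accompany this failure. I'll order Cre-dependent PSD95-tagRFP virus and inject it with the fill. On dendrites expressing both, I'll mark red puncta with the afferent channel hidden, then calculate the fraction apposed by afferent boutons. The tag could miss or alter synapses, so I'll check for glutamatergic partners and compare spine density against fill-only animals.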